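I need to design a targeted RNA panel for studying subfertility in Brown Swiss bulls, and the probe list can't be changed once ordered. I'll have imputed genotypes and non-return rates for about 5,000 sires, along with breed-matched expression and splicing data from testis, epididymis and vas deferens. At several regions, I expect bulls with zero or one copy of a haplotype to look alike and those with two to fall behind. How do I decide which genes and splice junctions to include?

Your panel depends most on which statistics enter the gene search. An additive scan keeps only about a third of the signal from a fully recessive allele at 20% frequency. For this breed and trait, recessive coding reveals missed loci, and its statistics yield candidate genes even with dosage-based prediction models. I would try this first.

1. Run the additive scan and two recessive scans, scoring reference homozygotes, heterozygotes and alternate homozygotes as 1/0/0 and 0/0/1. Both the minor allele and the tested homozygote must exceed 0.5% in frequency.

2. Build one recessive file from the coding with the smaller P value at each variant. Multiply 1/0/0 effects by −1 so that everything refers to the alternate allele.

3. Give both files to S-PrediXcan with identical expression and splicing models for each tissue, requiring zscore_pval < 0.05 and rho_avg > 0.1. Among Bonferroni-significant hits, retain those whose prediction-performance P value is below 0.05 divided by the number of hits.

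4. Apply coloc.abf to both files within ±5 Mb of peaks with P < 5×10⁻⁸ in either scan. Require PP.H4 > 0.8 and PP.H3 < 0.5. Look across tissues, since a good candidate can fail in one and pass in others.

5. If any gene passes only with recessive input, check calibration by repeating steps 1–3 on simulated null traits that preserve the sires' relatedness. Replace nominal thresholds with empirical ones if the null is inflated.

Leave room for several genes at some loci, and expect none at others. Even after a clean null, a gene may pass simply by sharing a long haplotype with the true cause, so describe the targets as candidates. Order probes for the genes and junctions supported by additive input, plus the recessive additions that colocalize and survive the null check.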